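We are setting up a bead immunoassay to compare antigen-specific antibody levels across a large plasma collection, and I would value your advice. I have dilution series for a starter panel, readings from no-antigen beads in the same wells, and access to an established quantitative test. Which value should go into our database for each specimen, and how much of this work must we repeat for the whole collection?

Store a value that retains signal height, unless your unscaled curves show that specimens share a plateau. In bead assays, one plasma may flatten at a signal hundreds or thousands of times higher than another. The customary EC50 is blind to that difference, so it can track antibody level much worse than a reading that looks saturated.

For the starter panel, calculate the background-subtracted area under each curve, keeping the log-dilution bounds constant. Next calculate log(antigen beads / no-antigen beads) at a dilution giving nearly full signal and consistent replicates. Around 1/100 is sensible, as more concentrated plasma can bring noise and prozone suppression.

Plot both values, and EC50, against your established test and obtain Spearman coefficients. You need this local check because the approach has support from only one setting. If the strongest specimens merge at a common upper limit, increase their dilution. If the single reading ranks specimens as well as the area, use it for the whole collection, with a titrated positive pool on every plate, and label the field semiquantitative.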